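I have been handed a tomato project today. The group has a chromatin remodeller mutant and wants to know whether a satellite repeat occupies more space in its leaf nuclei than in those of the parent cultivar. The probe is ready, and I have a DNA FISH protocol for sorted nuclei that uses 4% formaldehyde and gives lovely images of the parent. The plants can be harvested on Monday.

Those images tell me nothing about detection in the mutant. The same fixation could blank its signal, even from a satellite. Before committing the harvest, I will fix both genotypes at 0.1%, 0.3% and 1%, keeping time and temperature equal, and count the fraction of intact nuclei with signal. I am borrowing 0.1% from limited Marchantia evidence, so tomato needs its own check. I will measure volumes at one shared concentration that preserves nuclear outlines and the parental pattern while giving high, similar detection in both.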